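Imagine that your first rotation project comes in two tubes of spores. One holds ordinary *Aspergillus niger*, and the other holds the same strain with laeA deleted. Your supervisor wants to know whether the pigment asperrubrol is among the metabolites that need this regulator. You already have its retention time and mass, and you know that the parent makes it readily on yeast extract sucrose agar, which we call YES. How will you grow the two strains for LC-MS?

Most of you would pick YES, because the fungus makes so much on it. But on YES it makes asperrubrol even without LaeA. You would see the peak twice and conclude that the gene is irrelevant.

Put both strains on Czapek yeast autolysate agar, or CYA, and compare that peak again. Here you should expect it from the parent alone. Atromentin and JBIR86 behave the same way. So the most productive plate can conceal what a mutant has lost, and if you get only one medium for this question, choose CYA.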